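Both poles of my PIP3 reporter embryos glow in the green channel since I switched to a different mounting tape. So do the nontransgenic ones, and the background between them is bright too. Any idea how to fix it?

The new tape is almost certainly fluorescing, since the glow appears in nontransgenic embryos and between them. The poles probably stand out because they are thinner and block less of its light. Confirm by imaging the tape alone beside bare glass at your usual settings.

Go back to the old tape, or stick the embryos to a coverslip with a thin, fully dried film of heptane glue made from it. If it's unavailable, screen other tapes, or mount without adhesive in halocarbon oil between a gas-permeable membrane and a coverslip with spacers.

Check nontransgenic embryos on the new mount before collecting data. I would repeat any quantitative imaging, because such uneven background is hard to subtract reliably.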